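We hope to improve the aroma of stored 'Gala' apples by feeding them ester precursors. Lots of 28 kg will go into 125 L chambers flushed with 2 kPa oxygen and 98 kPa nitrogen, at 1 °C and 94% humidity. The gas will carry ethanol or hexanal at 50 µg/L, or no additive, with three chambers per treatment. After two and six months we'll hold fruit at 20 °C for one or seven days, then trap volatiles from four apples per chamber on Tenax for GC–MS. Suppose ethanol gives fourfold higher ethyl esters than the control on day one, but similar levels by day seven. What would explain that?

I picture ethanol dissolving into the fruit during storage and supplying alcohol acyltransferase, which joins it to acyl-CoAs to make ethyl esters. Once the apples leave the chamber, that supply stops.

If that reading proved wrong despite normal controls, where would I look? Ethanol from treated fruit might disturb trapping, which untreated fruit wouldn't reveal. But Tenax retains ethanol poorly, competition would lower ester recovery, and esterification on the trap is very unlikely to produce a fourfold increase.

I also consider fermentation. However, 2 kPa oxygen at 1 °C is normally above Gala's fermentation threshold, and the flushed controls share that atmosphere, so it shouldn't create this difference.

My explanation is therefore a temporary boost in substrate. On day one, the warming fruit is converting its stored ethanol and releasing esters accumulated in storage. Over a week at 20 °C, the extra ethanol is metabolised or evaporates, and the esters escape or are hydrolysed, leaving both groups dependent on their own precursors. The controls may also catch up as ripening restores ester production. Absolute ester levels will show how much of the convergence comes from each side, and tissue ethanol on both days would confirm depletion.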